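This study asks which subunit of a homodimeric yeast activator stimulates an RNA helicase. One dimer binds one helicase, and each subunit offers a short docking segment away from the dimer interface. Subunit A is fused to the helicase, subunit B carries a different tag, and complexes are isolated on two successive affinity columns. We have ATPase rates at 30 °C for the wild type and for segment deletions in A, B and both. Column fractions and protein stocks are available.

Each rate comes from whatever species are in the cuvette, and these may differ from those captured during purification. Helicase contacts can stabilize the entire assembly, so deleting A's segment can release B despite an untouched dimer interface. B then forms wild-type homodimers that may stimulate the helicase in trans. The most damaging deletion could therefore appear nearly normal, and we will establish integrity before interpreting rates.

1. We will add two controls, helicase alone and helicase mixed with unfused activator.
2. We will examine early and late fractions from the second column by SDS-PAGE. Excess B in late fractions suggests homodimers, whose two tags delay elution. Only early, stoichiometric fractions will be pooled.
3. Pools will be gel-filtered cold and assayed promptly. This may limit dissociation but cannot exclude it.
4. All four constructs will undergo size exclusion with multiangle light scattering at 30 °C in ATPase buffer. This is the deciding test. A construct passes only as a single species of the expected mass, without free dimer or assemblies near double that mass. Neither a stable wild type nor elution volume, which flexible tails distort, will substitute.
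5. We will calculate retained activity as (mutant rate − double-deletion rate)/(wild-type rate − double-deletion rate).
6. We will compare nucleotide binding, release and turnover across constructs and controls. Conflicting assays, or a mutant resembling the unfused mixture more than the fused wild type, will raise suspicion of action in trans.
7. Subunit roles will rest on passing constructs. Other rates will be reported as properties of mixtures, including low rates, which could reflect disassembly. If both single deletions stay intact without exchanging subunits, we will compare them directly.

Finding dissociation would not prove rescue, and the size of any bias is unknown here. We will assess its plausibility by titrating free wild-type activator into the double deletion.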